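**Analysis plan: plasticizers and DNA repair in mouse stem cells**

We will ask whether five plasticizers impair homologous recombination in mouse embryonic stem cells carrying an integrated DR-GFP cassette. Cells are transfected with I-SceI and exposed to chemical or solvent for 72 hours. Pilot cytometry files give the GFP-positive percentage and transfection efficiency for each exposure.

**First analysis.** Each chemical and its solvent will also be run without I-SceI, at identical concentration and exposure time. We will examine these wells first. Chemically induced fluorescence can offset lost repair and make an inhibitor appear harmless, even after transfection correction. Evidence for this artifact is narrow, so we will measure it for each chemical.

**Decision rule.** Where background holds steady, we will compare exposure with solvent as usual. Where it rises appreciably relative to the I-SceI signal, we will label the result confounded and regard background-subtracted values as rough.

**Follow-up.** For confounded chemicals, we will pretreat cells lacking the cassette for two hours, then transfect a linearized, non-replicating recombination reporter and a transfection marker. Parallel wells for every treatment will receive intact reporter. At 24 hours we will measure fluorescence and confirm unchanged cell cycle profiles.

**Endpoint.** F is reporter-positive count times mean intensity, divided by the equivalent marker product. We will compare percent repair, 100 × F(cut)/F(intact), between chemical and solvent. Plasmids lack native chromatin and replication, and exposure is shorter, so chromosomal conclusions will remain provisional.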